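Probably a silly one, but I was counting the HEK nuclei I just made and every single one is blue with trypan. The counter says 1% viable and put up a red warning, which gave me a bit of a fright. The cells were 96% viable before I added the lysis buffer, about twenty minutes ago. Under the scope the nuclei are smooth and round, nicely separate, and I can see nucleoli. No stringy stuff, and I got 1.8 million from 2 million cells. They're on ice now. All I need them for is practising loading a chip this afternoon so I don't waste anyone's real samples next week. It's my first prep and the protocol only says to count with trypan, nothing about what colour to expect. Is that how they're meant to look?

Yes, that's exactly how they should look. Trypan blue is kept out by an intact plasma membrane, which your lysis buffer has just removed, and it passes freely through nuclear pores, so good nuclei turn blue. The counter assumes it is looking at whole cells, so its 1% viable really means about 99% lysis, and you can ignore the warning. Smooth, separate nuclei with visible nucleoli and 90% recovery make a very good first prep.

Keep them on ice, where they should be fine for this afternoon. Use the total count when working out your dilution, since the counter's live count will be nearly zero. If your chip protocol gives no concentration, about 1 million per mL is a reasonable start for practice. If they are still in lysis buffer, spin at about 500 g for 5 minutes at 4 °C and resuspend in your protocol's wash or resuspension buffer.

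Nuclei settle while they wait, so mix gently with a wide-bore tip just before each loading, and use the unstained stock. Prime the chip with buffer first to clear bubbles, and load a small portion at a time so that you get several goes.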